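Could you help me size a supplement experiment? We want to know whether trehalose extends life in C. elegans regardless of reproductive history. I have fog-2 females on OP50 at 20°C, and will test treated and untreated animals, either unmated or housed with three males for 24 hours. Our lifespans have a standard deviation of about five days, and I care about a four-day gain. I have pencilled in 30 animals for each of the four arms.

Fewer than half of such females may die of old age, whether they mate or not. Unmated arms can lose over half to vulval rupture, with only around one in a hundred drying on the wall. A day with males almost eliminates rupture, but about half then hatch progeny internally, because sperm remain while egg laying deteriorates. Your 30 would yield only about 13 usable deaths.

For 80% power at two-sided 5% significance, each comparison needs 16 × (standard deviation / difference)² deaths per arm, which here is 25. Dividing by 0.40–0.45 gives about 56–63 starting animals, or about 75 at a cautious one-third retention. Set up extra matings, since some will fail.

Define rupture beforehand as intestine extruding through the vulva, and tabulate dated losses by cause and arm. Report lifespans as conditional on escaping rupture and hatching, then repeat the analysis counting both as deaths, since censoring may be biased.

These fractions are not consistent across labs, and your supplement could shift them. Follow a pilot to its last death before fixing the numbers.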